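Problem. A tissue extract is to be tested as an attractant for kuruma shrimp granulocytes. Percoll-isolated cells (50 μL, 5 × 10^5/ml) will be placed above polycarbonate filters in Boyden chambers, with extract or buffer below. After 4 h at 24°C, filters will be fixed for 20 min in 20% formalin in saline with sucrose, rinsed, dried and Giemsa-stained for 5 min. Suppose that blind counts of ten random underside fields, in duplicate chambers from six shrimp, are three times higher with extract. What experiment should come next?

Answer. Run a checkerboard assay, varying the extract concentration independently above and below the filter, to find out whether the cells follow a gradient or simply move more in the presence of extract.

Reasons. A consistent threefold increase in blind counts from six shrimp is good evidence that the extract brings more granulocytes to the underside. However, extract diffuses through the filter during the four hours, so cells on top are exposed to it too. If it merely speeds up random movement (chemokinesis), more will cross, just as they would with directed movement (chemotaxis). Either could give a threefold rise, and a comparison with buffer cannot separate them.

Use buffer and three extract dilutions in all sixteen upper and lower combinations, matching osmolality and keeping the cell number, incubation and staining unchanged. If cells are scarce, the essential four conditions are buffer on both sides, extract below only, extract above only, and equal extract on both sides. Test each shrimp's cells across the conditions, average the duplicates, and treat the shrimp as the replicate.

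If counts are high only when the concentration is greater below, the extract is chemotactic. If equal concentrations on both sides raise counts just as much, the effect is independent of a gradient, as expected for chemokinesis or improved adhesion. A rise with uniform extract, plus a further rise with a gradient toward the lower well, indicates both kinds of effect.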